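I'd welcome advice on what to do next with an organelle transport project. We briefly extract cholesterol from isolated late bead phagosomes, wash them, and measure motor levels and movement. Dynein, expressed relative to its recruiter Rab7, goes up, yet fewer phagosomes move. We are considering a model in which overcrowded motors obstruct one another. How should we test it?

This pattern can arise when the recruiter washes away and the motor stays behind. Extraction may take roughly half the Rab7 and flotillin, so unchanged dynein reads as 1/0.5, or twice control. Meanwhile its clusters disperse, and transport can fail with no motor lost. Other groups' results are mixed, so test this in your material before pursuing crowding.

Your priority is dynein per organelle. Equalize samples by OD600 using bead standards, then quantify dynein and Rab7 individually over several doses at linear exposures. Check cholesterol depletion by filipin staining.

Next, have someone blind to treatment trace dynein fluorescence around 20 or more phagosomes per group. Dispersal should lower the standard deviation along each trace while preserving the mean.

Then assess teamwork. When it fails, fewer phagosomes move, movers keep their speed, and trapped phagosomes spend less time above half-maximal load at comparable stall forces. Include treated motor-coated beads to rule out inhibition.

Finally, separate dispersal from Rab7 loss with purified lipophosphoglycan, confirming that Rab7, cholesterol and dynein all stay.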